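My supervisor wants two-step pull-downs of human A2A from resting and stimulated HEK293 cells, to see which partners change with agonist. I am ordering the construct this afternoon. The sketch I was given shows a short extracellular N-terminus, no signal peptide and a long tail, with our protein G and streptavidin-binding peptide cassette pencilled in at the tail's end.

A quick pull-down from that design would pass off an impaired receptor's partners as normal. It would bind antagonist properly yet need roughly twentyfold more agonist to raise cAMP. Tail length is no assurance, and A2A's short N-terminus does tolerate the cassette. I will order two protein G domains, a TEV site and streptavidin-binding peptide in front of the intact receptor. Before purifying, I will compare full CGS21680 curves from about three clones with expression-matched untagged cells, requiring similar maxima and an EC50 ratio near one.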